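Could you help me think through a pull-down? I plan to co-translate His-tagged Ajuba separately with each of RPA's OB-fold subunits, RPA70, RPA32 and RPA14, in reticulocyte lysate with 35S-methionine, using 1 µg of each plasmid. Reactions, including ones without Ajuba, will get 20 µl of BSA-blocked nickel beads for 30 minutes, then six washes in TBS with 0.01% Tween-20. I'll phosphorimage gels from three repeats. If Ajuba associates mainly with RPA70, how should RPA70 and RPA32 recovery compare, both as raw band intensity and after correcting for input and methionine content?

With 35S-methionine, a band's intensity is proportional to the number of molecules multiplied by the methionines in each. RPA70 is a little over twice as long as RPA32, so as a rough estimate it will give about twice the signal per molecule, though you should count methionines from your constructs. Equal plasmid amounts also needn't give equal translation.

For each subunit, subtract the signal recovered without Ajuba and divide by its own input, allowing for the fractions loaded. Methionine content cancels in that ratio, so don't correct for it again. Divide by methionine number only when comparing molar amounts between different proteins, such as subunit recovered per Ajuba.

Could the beads or Ajuba simply capture any OB-fold protein? The reactions without Ajuba measure binding to the beads, and RPA32 and RPA14 are themselves OB-fold proteins handled identically. General stickiness toward that fold would bring them down too, so it wouldn't explain a clear, Ajuba-dependent preference for RPA70.

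If Ajuba associates mainly with RPA70, expect a much stronger raw RPA70 band, with RPA32 faint or near its bead background. After correction, RPA70 should still be clearly ahead, though by a smaller margin if its input band is brighter. For illustration, a tenfold raw difference with a twofold brighter RPA70 input becomes a fivefold difference in fractional recovery. That corrected preference, reproduced across your three repeats, is the result to report.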